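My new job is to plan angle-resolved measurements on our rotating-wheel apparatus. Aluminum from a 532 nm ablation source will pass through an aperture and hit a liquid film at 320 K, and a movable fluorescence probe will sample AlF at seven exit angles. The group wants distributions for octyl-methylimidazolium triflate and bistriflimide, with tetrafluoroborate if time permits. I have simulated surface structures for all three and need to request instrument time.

My first thought is to scale the hours by exposed fluorine, but that would leave me badly short. Triflate makes 10–15 times less AlF than bistriflimide, even with its fluorinated groups similarly exposed. Perhaps it diverts aluminum into other reactions, though I don't need that settled to make a schedule. Sorting the product by angle won't restore the missing signal.

Tetrafluoroborate should be a cheap addition, since its total yield is close to bistriflimide's despite its low simulated exposure.

I need about 42 J/cm² to quantify triflate, so I'll use that throughout, accepting that it might reduce surface sensitivity. I'll begin at one angle, alternating each salt with bistriflimide and integrating over arrival time. If triflate comes in at a tenth and background dominates my noise, matching precision will cost a hundred times the shots. I may have to settle for fewer angles.

I also won't describe these yields as surface exposure unless something independent, such as ion scattering, supports it.

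I'll request one day for the paired measurements now and book the full scan from the ratios I get.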